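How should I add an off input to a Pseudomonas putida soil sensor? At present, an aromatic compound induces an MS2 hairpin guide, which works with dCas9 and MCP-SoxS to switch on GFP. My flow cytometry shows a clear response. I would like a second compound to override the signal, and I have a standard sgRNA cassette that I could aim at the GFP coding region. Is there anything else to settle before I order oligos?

**Best answer:** Build the off guide on your activator's exact MS2 scaffold. Bound downstream of the promoter, it should block transcription even while recruiting SoxS. A standard sgRNA seems to win the contest for dCas9, so mere leak could keep your sensor dark.

That advice comes from E. coli, where labs' findings are mixed, so verify it in P. putida. Measure GFP with neither input, each alone and both, confirming that the override works. Repeat with an off guide lacking any binding site. If inducing it dims GFP, reduce its expression.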